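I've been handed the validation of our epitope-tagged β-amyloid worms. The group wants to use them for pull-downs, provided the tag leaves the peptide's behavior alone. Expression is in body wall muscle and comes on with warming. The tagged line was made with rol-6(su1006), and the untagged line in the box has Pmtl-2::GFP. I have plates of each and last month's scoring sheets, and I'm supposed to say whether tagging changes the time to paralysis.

What would a difference on those sheets mean? The tag and the marker changed together. My instinct says twisted worms should fail first, but Rollers actually paralyze later than GFP worms with the same construct. I could reject a perfectly good tag for seeming to weaken Aβ. Even matching curves wouldn't clear it.

So above all I need untagged wild-type Aβ in a Roller line with the same smg-1 background. A plain Roller without Aβ gives me nothing to time.

I'll shift synchronized L3s from 16°C to 25°C and score every two hours, letting a pilot set the start between hours 12 and 18. I need three populations per line, totaling over 100 worms, and at least three runs. My answer is the tagged Roller's half-paralysis time minus the untagged Roller's, run by run. I'll also compare whole-lane Aβ against loading at about 24 hours.

The marker evidence is thin, just a few strains from one lab. Keeping the green line in the runs will show me our own gap.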